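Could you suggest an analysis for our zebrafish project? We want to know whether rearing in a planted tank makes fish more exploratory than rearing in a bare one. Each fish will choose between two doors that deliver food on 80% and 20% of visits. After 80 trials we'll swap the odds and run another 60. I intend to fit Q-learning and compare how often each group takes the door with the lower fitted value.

Once the fitted values cross, every visit to the formerly better door will count as exploration, whatever prompted it. In a basal ganglia model, stronger habit influence raises this score even dozens of trials later, so check your fish.

Compare the rearing groups on the plateau before the swap and again late afterwards. As a rough, unvalidated guide, similar gaps suggest randomness, while a gap only afterwards leaves habit or slow relearning open. Run simulated habitual, random and slow-learning fish through your analysis. Unless it separates them, report a "lower-value choice rate" with those explanations alongside exploration.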